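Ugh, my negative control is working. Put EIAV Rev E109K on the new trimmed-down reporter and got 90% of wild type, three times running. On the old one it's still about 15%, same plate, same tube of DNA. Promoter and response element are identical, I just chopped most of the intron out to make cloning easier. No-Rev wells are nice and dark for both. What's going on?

Most likely E109K is partly active, and your shorter RNA is easier to export. It multimerizes poorly but still reaches the nucleus and binds the response element and CRM1, and short transcripts tend to need less multimerization. The retained intron counts toward length, with no fixed cutoff, and trimming it may also have removed sequences that retain or destabilize the RNA. The dark no-Rev wells argue against leakiness, and the 15% on the old reporter clears your DNA tube.

To rule out saturation, first reread a diluted sample or lower the gain. Then titrate wild type and E109K on both reporters in threefold steps, down to about a hundredth of your usual dose, topping up with empty vector. If the gap reopens, work where wild type gives about half its maximum signal.

If the curves overlap even well below the plateau, sequence the new plasmid and check its splicing by RT-PCR. Adding back each half of the deleted region, versus equally long neutral sequence, would help separate length from specific elements.

For a negative control, I'd switch to an export signal mutant and confirm that it's expressed. L95D should also be dark, but it loses nuclear localization too, so it can't show a need for multimerization. Keep using the old reporter to rank variants for now, because the new one could make other multimerization mutants look normal.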